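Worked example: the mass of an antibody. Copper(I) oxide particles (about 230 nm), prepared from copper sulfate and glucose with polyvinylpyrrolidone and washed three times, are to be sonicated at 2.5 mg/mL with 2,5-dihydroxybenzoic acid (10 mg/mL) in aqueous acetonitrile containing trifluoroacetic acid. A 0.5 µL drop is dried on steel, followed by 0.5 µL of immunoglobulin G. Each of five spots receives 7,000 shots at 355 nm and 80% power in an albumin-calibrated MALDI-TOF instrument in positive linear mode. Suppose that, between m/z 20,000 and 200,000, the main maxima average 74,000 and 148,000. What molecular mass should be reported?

MALDI mostly produces singly protonated proteins, but a molecule as large as an antibody also readily takes two protons. The two maxima stand in a ratio of 1:2, as expected for two charge states of one species. Assigning 148,000 to [M+H]⁺ gives M ≈ 148,000 Da, and assigning 74,000 to [M+2H]²⁺ gives M ≈ 2 × 74,000 = 148,000 Da. The proton masses are negligible at this precision.

Could the particle-containing matrix produce these signals itself at high laser power? Dihydroxybenzoic acid and copper-containing clusters appear mainly below a few thousand m/z, far beneath this window. An intact 230 nm particle, with a density near 6 g/cm³, weighs roughly 2 × 10¹⁰ Da, far above it. Any polyvinylpyrrolidone surviving three washes has a wide spread of chain lengths and would give, at most, a diffuse background. None of these would produce two distinct maxima at just the positions expected for IgG.

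The assignment also fits the antibody's structure, since two heavy chains of about 50 kDa and two light chains of about 24 kDa add up to the observed value. Linear mode does not resolve the glycoforms at this size, and the calibration comes from albumin, so the result is an average mass best quoted to no more than three figures.

**Report a molecular mass of approximately 148 kDa.**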